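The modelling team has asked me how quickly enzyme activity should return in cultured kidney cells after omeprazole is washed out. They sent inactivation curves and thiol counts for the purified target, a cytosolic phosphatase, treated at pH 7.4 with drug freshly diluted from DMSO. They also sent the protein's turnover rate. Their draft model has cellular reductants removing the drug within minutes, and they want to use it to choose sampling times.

These curves arise as drug progressively occupies cysteines, and they can look alike whether or not the bond is cleavable. Rapid removal assumes the disulfide made by acid-activated omeprazole. This drug saw no acid, so it may have formed a reduction-resistant adduct, probably a thioether at benzimidazole C2. Recovery could then take as long as replacing the protein.

Before supplying a rate, I'll give separate aliquots 5 mM DTT at roughly 75%, 50% and 20% activity, keeping one without DTT. Flat traces would mean that free drug was quenched, which gives me no reactivation rate. I'll also compare thiols before and after 15 minutes of reduction, using spun, desalted protein whose concentration I have rechecked.

If neither measure rises, I'll set chemical reactivation to zero. With steady synthesis and little cell growth, the activity deficit should then shrink as exp(−k_deg × t), where k_deg is the turnover constant. Sampling should span several protein half-lives. This chemistry is thinly documented and cells may behave differently, so I'll keep some early time points too.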